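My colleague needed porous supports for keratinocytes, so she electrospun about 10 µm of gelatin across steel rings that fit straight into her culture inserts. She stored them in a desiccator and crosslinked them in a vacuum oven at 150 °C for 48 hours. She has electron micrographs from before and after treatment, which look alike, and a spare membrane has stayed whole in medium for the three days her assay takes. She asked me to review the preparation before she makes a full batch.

Check first what surrounds the fibers while they are being crosslinked. Here it is a hot vacuum, which draws water out of gelatin, so she can go ahead with her ring-mounted mats as they are.

Thin gelatin gets into trouble when it is crosslinked over aqueous glutaraldehyde, where the humid air can thicken the fibers and weld them together. In that case, it is worth spinning onto a much thicker layer of polyvinylpyrrolidone fibers, which appears to absorb the moisture, supports mounting, and is then dissolved. Her oven supplies no moisture for such a layer to absorb, and the rings already carry the mats into the inserts. A backing would only add a spinning step and a polymer to wash out.

Her matching micrographs can therefore be taken at face value, and her soak covers the period she needs. She should record about 100 fiber diameters from each condition as routine quality control, keep the oven settings unchanged, and make the batch.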